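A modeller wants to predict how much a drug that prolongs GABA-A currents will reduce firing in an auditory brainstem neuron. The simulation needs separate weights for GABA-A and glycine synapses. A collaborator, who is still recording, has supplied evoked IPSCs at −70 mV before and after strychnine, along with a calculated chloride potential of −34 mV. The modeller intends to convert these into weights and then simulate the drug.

Both weights would rest on one calculated reversal. Real GABA-A and glycine IPSCs can reverse 10–15 mV apart, and up to roughly 30 mV below that value.

Each receptor contributes I = g(V − E), so

inferred g/true g = (V − E)/(V − ECl).

If E_GABA were −61 mV, this would be 9/36. The simulated drug would act on a quarter of the real conductance, with the wrong reversal too. For a locally linear relation, however, dI/dV = g whatever E is.

Ask for IPSCs from −105 to +15 mV in every cell, in control, strychnine, and then added gabazine to verify block. Subtract baselines, average a fixed window, and correct voltages for junction potential and series resistance. Spline the curves, taking glycine as control minus strychnine. Tune the model synapses to reproduce each slope at −60 mV and each zero crossing, using the same stimulus and window.

Distal inputs may remain underweighted. Evidence for unequal reversals is mixed, so inspect these crossings before assigning a shared one.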